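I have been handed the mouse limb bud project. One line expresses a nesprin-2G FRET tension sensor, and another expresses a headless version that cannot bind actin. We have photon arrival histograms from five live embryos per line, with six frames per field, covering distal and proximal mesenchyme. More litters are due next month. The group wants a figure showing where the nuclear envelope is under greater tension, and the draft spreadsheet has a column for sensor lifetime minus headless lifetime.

That column assumes the headless protein reads like an unloaded sensor. Tension lowers FRET and lengthens donor lifetime, so such controls usually do read shorter. But some nuclear envelope controls in mouse embryos read longer than their sensors, and subtraction would then give me negative tension from a working probe. The evidence is narrow and the cause unproven, so I have to test our own baseline.

First I need trustworthy lifetimes.

- I will fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. One exponential will do if a second is unsupported.
- Single nuclei are too dim for two free lifetimes. I will pool each segmented envelope's six frames, giving up faster dynamics, fix τauto and the response at the field's values, and fit A, B and τsignal.
- I will keep τsignal alone. The fast component is probably autofluorescence, and averaging it in would drag my values down.
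- Late background pushes the other way, so I will scan the window's end point and trim by one automatic goodness-of-fit rule.

Then come the checks that decide what the figure means.

1. I need a donor-only construct, which should read longest. It gives E = 1 − τ(sensor)/τ(donor-only), but leaves zero force unknown.
2. I will confirm that the headless protein sits at the envelope, then compare means. Equal spreads would not condemn the sensor.
3. I will check that the control reads alike distally and proximally. A shift shared with the sensor suggests an artefact.
4. With the new litters, I will test whether Rho-kinase inhibition shortens the sensor's lifetime against vehicle, and whether stretch changes its mean or variance.

The subtraction column survives only if the control is properly localised, regionally stable, shorter than the sensor and approached on relaxation, even partway. Either way, my figure will compare the full-length sensor between regions, with embryos as replicates and no piconewton scale.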